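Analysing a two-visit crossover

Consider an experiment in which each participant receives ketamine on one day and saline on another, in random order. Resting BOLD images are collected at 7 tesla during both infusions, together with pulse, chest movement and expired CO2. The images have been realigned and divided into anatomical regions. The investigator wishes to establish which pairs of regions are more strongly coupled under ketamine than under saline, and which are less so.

The answer can change sign with the clean-up. Ketamine alters physiology and can alter movement, leaving spatially structured artefacts that survive ordinary regression and resemble coupling. Physiological or tissue regressors can therefore yield mostly increases where denoising by spatial independent component analysis (ICA) yields mostly decreases. Because ICA misses global noise, it should be combined with the recordings.

1. Measure how far heart rate, breathing and movement differ between visits. Lighter cleaning may suffice if the differences are small.

2. Decompose every run by spatial ICA and label the noise with a classifier such as FIX. Inspect maps, time courses and spectra from both visits.

3. Build one primary regression containing the noise time courses, 24 motion terms, cardiac and respiratory phase terms, heart rate, respiratory volume and end-tidal CO2. Apply the same 0.01 Hz high-pass filter to data and regressors.

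4. Fit three alternatives, each retaining the motion terms: physiological regressors alone, white matter and cerebrospinal fluid signals alone, and ICA alone.

5. Check whether the number of regressors explains any disagreement. Randomise the Fourier phases of each ICA and physiological regressor until its correlation with the original is below 0.1 in magnitude, and add these surrogates to the tissue model. If this reproduces the ICA result, suspect nonspecific signal loss. If increases remain, the count does not explain the reversal.

6. In each pipeline, test atanh(r_ketamine) − atanh(r_saline) across participants for every connection, controlling the false discovery rate. Tabulate increases, decreases and their overlap. Cross-check with network dual regression, which tends to be steadier.

7. Report shared changes as robust and the remainder as pipeline-dependent.

When drug-related noise is substantial or unknown, lead with the ICA result and display the others beside it. This preference is a judgement, since no ground truth exists and ICA can discard neural signal. Describe the findings as BOLD connectivity changes under the stated clean-up.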